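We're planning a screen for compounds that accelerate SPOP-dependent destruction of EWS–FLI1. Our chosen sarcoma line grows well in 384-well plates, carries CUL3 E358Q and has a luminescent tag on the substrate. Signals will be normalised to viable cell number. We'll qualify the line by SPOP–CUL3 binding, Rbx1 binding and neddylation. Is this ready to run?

Most people would worry about cell death mimicking degradation, but your normalisation addresses that.

My concern is that you qualify a pathway by its upstream parts, which can look healthy when the end product never comes. A gene restored to Leishmania parasites can, for unknown reasons, produce RNA inside sand flies but no detectable protein. Your assembled ligase could be equally empty reassurance, and useful compounds would score as inactive.

Indeed, E358Q, though conservative and outside known interfaces, passes your three checks yet fails to lower EWS–FLI1, apparently because SPOP binds the substrate less well.

So hold the screen. Knock down CUL3 and SPOP separately in this line and several wild-type ones, expecting little or no substrate rise in yours. Compare substrate recovered per SPOP with each cullin present, after brief proteasome inhibition. Then screen in a line where binding is intact and depletion clearly raises EWS–FLI1.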